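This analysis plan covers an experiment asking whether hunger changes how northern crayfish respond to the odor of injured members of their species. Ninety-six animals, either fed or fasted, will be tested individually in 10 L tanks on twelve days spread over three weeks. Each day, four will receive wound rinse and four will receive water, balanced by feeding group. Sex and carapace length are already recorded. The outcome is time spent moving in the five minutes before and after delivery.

The natural first choice is to kill a fresh donor every morning, but that takes twelve animals and makes donor differences inseparable from day effects. Promptly frozen rinse stays active for about a month, so three donors of both sexes will supply the entire experiment.

We will collect 100 mL of cut-site rinse from each, filter and pool it, and immediately freeze 10 mL aliquots, including spares, at −20°C. Each day, one will be thawed, made up to 100 mL and used within 3.5 hours at 20 mL per tank.

Food odor will precede both observation periods, and animals with under 30 seconds of baseline movement will be excluded. We will model (after − before)/before against stimulus, feeding group and their interaction, with day as a block. This dose probably saturates the response, so subtle hunger effects could be missed.

Frozen cue has not worked in every laboratory. We will therefore confirm beforehand that thawed rinse gives more negative scores than water, and examine whether that gap narrows over time.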